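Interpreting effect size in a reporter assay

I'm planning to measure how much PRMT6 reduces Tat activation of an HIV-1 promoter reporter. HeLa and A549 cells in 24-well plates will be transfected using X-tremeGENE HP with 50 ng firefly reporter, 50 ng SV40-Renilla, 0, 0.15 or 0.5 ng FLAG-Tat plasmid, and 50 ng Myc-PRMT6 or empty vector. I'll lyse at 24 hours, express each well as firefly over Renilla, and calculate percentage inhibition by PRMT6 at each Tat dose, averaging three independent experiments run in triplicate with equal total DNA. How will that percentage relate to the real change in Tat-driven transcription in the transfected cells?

I first wonder whether the cells producing the signal actually receive PRMT6. If many did not, inhibition would be diluted. But plasmids mixed before complex formation travel together, and PRMT6 plasmid exceeds Tat plasmid at least a hundredfold, so nearly every cell with Tat and reporter should have it. Untransfected cells contribute no light.

Next I consider the denominator. PRMT6 regulates transcription and could shift SV40-Renilla, while so little Tat is unlikely to. Creating 50% inhibition from nothing would require Renilla to double, whereas a 20% rise would turn a true 50% into about 58%. Nothing here points to a large shift, and raw Renilla values, especially in the no-Tat wells, would expose one.

Then there is basal promoter activity, which remains in every reading. If PRMT6 halves only the Tat-dependent component, I would measure 40% inhibition at fivefold activation and 47.5% at twentyfold. That matters mainly if the lower Tat dose activates weakly, and subtracting the matching no-Tat ratios corrects it.

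I would therefore expect the percentage to be a reasonable estimate of the reduction in Tat-driven reporter expression in transfected cells, accumulated over the hours before lysis, with a small underestimate if basal activity is left in. I would report it separately for each dose and cell line, because saturation at higher Tat can shrink the inhibition. Alongside it, I would show fold activation over each matching no-Tat control, which separates an effect on Tat activation from general changes in either promoter.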